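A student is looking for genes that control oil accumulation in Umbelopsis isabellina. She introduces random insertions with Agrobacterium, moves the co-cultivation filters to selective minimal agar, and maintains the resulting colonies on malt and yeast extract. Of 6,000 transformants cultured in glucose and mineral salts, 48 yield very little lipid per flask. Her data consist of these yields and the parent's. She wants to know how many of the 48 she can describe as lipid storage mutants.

Test purified hits for nutritional defects before describing any as storage mutants.

**Question 1. Why is recovery on minimal agar insufficient proof that a strain makes its own nutrients?**

The transformant was not alone there. Bacteria and untransformed hyphae may have supplied what it lacked, and rich maintenance medium would then have preserved it. This feeding is a proposed explanation, so she must measure how many strains are actually affected. In glucose and salts, an auxotroph makes little mycelium and therefore little oil, even with normal storage machinery.

**Question 2. If just 0.2% of the collection were auxotrophic, how much would that matter?**

Their share of hits equals f × p / h, or their collection frequency times their chance of scoring, divided by the hit rate. Here h is 48/6,000, or 0.008, and p approaches one because the broth lacks their nutrient. They would make up 0.002 × 1 / 0.008, or a quarter, of her hits. The screen concentrates them.

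**Question 3. How should she sort the 48 strains?**

She should isolate single spores on rich medium, verify that no bacteria remain, and wash the spores used as inoculum. The decisive step is to spot equal numbers on rich, antibiotic-free selection and screening media, keeping strains separate and including the parent. After about a week she scores diameter and density. She also tests sole carbon sources such as sucrose, glycerol, ethanol and acetate.

Strains thriving only on rich medium are candidate auxotrophs, those weak everywhere probably have general defects, and those failing on certain carbon sources probably have utilization defects. Because peroxisome mutants can mimic auxotrophs, she confirms candidates with pooled and then individual amino acids, vitamins and nucleobases. Replacing any nitrate with ammonium reveals assimilation defects.

Finally, she weighs biomass from the screening broth, checks whether supplements restore both growth and oil, and reports class counts. Gene assignments require complementation or independent deletion.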